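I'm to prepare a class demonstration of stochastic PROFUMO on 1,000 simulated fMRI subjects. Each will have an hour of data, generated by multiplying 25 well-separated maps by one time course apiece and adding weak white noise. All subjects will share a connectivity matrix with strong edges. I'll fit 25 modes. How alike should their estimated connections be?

I'm imposing a component count, and when such a count is wrong, the freely estimated quantities take up the error. In real brains, 25 modes probably squeeze distinct subcomponents into single time courses, creating false edges that vary between people. That would explain why large cohorts give sparser, much more consistent connectivity at 100–150 modes, provided the extra modes survive.

But merging requires a network to contain more than one signal. Mine each contain exactly one, by construction, and the fit has room for them all.

I expect closely similar matrices, differing through sampling and estimation noise. I'll run the 25-mode fit as planned and show it beside the generating matrix.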